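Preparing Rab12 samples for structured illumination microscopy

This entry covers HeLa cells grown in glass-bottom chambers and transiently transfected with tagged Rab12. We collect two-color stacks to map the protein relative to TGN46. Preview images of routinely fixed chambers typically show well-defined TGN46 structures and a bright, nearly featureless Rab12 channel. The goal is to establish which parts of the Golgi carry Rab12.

Most people first adjust the reconstruction or move the tag. Neither removes the overexpressed cytosolic Rab12 that obscures the Golgi, and detergent after fixation cannot free it. The essential change is to let it escape before fixing.

1. Prepare 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mm magnesium acetate, plus a fivefold version. Chill both to slow trafficking.
2. About a day after transfection, set aside unextracted, untransfected and soluble-GFP controls. These reveal the starting haze, antibody background and extraction efficiency.
3. Wash live cells twice with 1× buffer to remove medium. Pipette gently so they stay attached.
4. Apply 40 µg/mL digitonin in 1× buffer for 5 minutes on ice. This is the decisive step, because it opens the cholesterol-rich plasma membrane while leaving internal membranes largely intact.
5. Rinse once with 1× to carry off released cytosol.
6. Incubate for 5 minutes in 5× to loosen residual protein. The need for this step is unproven, so substitute 1× if it strips your signal.
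7. Rinse again with 1× to restore normal salt.
8. Fix in 4% paraformaldehyde for 15 minutes to secure what remains, then wash with PBS.
9. Block for 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine to limit background.
10. Stain with tag and TGN46 primary antibodies, then secondaries, so the patterns can be compared.

Outcomes in other laboratories have been mixed, so inspect the controls before booking the microscope. The haze should be gone, TGN46 should retain its shape, and only transfected cells should show the tag. Lingering cytoplasmic GFP calls for more digitonin or time, whereas cell loss or distorted organelles call for less.

The stacks map only Rab12 that survives extraction. Omit the procedure if direct fixation already resolves the membranes or if you need to measure the soluble pool.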